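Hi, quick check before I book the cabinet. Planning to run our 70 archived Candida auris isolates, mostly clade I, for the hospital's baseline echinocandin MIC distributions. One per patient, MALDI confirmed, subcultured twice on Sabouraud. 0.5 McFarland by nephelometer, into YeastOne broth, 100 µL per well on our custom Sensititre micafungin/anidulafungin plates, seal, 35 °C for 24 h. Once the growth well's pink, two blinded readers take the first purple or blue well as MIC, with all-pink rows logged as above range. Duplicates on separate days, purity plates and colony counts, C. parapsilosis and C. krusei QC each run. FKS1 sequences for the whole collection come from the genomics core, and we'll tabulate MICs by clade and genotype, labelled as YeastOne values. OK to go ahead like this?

The colour in a YeastOne well reports metabolic reduction of resazurin, so pink indicates active cells and blue indicates little activity. A resistant isolate could appear susceptible if it were underinoculated or barely growing. Requiring a pink growth well and checking colony counts addresses that possibility, including inoculum errors caused by clumping. Contaminants could produce pink wells without any resistance in Candida auris, but purity plates should reveal them.

Paradoxical growth is the more specific concern, because this species can regrow at high echinocandin concentrations and appear resistant. The effect is most troublesome with caspofungin, which is absent from these plates. Reading micafungin and anidulafungin at 24 hours and taking the first purple or blue well means that renewed pink further along the row will not inflate the MIC. Accepting purple also avoids demanding complete metabolic arrest. An entirely pink row could occasionally reflect persistent tolerant growth, but logging it as above range is accurate, and the repeat run and FKS1 sequence would expose a discordant result.

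Colorimetric MICs need not match reference broth microdilution, so borrowed cutoffs could misclassify isolates. Here, however, the aim is a local distribution explicitly labelled as YeastOne values. The predominance of clade I, possibly including related transmission isolates, limits generalization but fairly represents this hospital, and tabulation by clade and genotype keeps that visible. Two subcultures should allow recovery from storage, with little chance of losing a stable FKS1 mutation. MALDI confirmation addresses confusion with related yeasts, while the two control strains would flag degraded drug or faulty plates.

The work should go ahead as planned. The plausible sources of falsely pink or falsely blue wells are already covered by the drug selection, reading rule and controls, and sequencing provides an independent check on the main resistance mechanism. The remaining risk of a misleading baseline appears low, and confidence is high that this design will give useful, method-specific MIC distributions for the hospital's collection.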